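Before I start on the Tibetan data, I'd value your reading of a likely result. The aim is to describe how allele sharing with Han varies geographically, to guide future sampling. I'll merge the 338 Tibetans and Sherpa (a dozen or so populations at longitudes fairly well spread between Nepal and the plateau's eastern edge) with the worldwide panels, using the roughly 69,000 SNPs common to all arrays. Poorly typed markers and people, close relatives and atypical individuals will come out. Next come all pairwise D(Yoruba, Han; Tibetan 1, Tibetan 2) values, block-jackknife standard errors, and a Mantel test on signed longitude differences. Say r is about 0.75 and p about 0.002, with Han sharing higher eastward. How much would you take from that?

The first consideration is how much independent information the matrix holds. Each D is approximately proportional to the difference between two populations' affinities to Han, just as each signed distance is the difference between their longitudes. The 66 or so comparisons therefore amount to a correlation across about twelve points. A Mantel test that permutes whole populations respects this, and a p of a few thousandths is about right for r = 0.75 at that sample size.

Could one unusual population, appearing in eleven comparisons, create the trend? With twelve evenly spaced populations, eleven identical in Han affinity and one outlier at the very end, the correlation reaches only about 0.48, however extreme the outlier. Reaching 0.75 that way would require a population far removed in longitude from the rest, which does not fit this sampling. Drift in an isolated group such as the Sherpa is also a weak explanation, because drift private to one population does not shift the expected numerator of D.

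Merging arrays could matter if platform tracked longitude. However, errors would have to align systematically with Han–Yoruba frequency differences across many markers, which is unlikely to produce a graded pattern in a shared, quality-filtered SNP set.

The result would be good evidence that allele sharing with Han increases eastward across the sampled populations, with longitude accounting for roughly half the variation. It would not establish the date, direction or source of any gene flow, but the stated aim needs none of these. Plotting each population's D against longitude, using one fixed Tibetan reference and jackknife errors, will show the size and shape of the gradient. Future sampling can reasonably follow the east–west axis, concentrating on gaps and stretches where affinity changes fastest.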